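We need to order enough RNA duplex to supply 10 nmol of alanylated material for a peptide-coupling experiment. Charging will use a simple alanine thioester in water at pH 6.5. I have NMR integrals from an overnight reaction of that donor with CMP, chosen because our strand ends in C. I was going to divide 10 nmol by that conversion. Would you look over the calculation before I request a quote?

Hold the quote, because that conversion will probably make you overorder. CMP is much less reactive than a terminal residue joined through a singly charged phosphodiester, most likely because its greater charge weakens the diol's acidity. Cytidine itself is the better guide, and very little acyl group ends up on its 5′-hydroxyl.

First, incubate 20 mM cytidine with 200 mM thioester, amine unprotected, in 0.5–1 M MES at pH 6.5 and room temperature for at least 24 hours. Rerun CMP beside it, since the effect has not been consistent across labs.

Next, use H1′ integrals to find Y = (2′-ester + 3′-ester + bis-ester)/(all cytidine species), taking care to exclude the nearby H5 signals. Your provisional requirement is 10 nmol/Y. A yield around 20–25% would mean 40–50 nmol before handling losses.

Finally, charge a little labelled duplex and quantify it on a chilled denaturing gel at about pH 5. A 3′-phosphate version should show next to no product. Base the bulk order on this pilot, as overhangs can change the yield.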